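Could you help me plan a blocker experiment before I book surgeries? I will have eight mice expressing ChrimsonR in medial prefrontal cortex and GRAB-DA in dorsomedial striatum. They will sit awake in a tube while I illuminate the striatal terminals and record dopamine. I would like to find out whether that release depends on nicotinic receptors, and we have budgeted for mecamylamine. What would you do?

Most people would start with 10 mg/kg intraperitoneally and add a visual stimulus to confirm that the drug works. The visual response would shrink by over half, the optogenetic response would persist, and they would call it non-nicotinic, probably wrongly. Delivered by infusion at the recording site, mecamylamine removes around 60% of that response.

I would therefore order optofluid cannulas for these surgeries, giving you light and drug at the same location.

Begin each session with 7.5 minutes of baseline and one stimulus every 30 seconds. Use 625 nm light at 5.5 mW in 10 ms pulses, given singly or in 20 Hz trains of three or ten. Then start the pump at 0.06 µL/min with 2 µg/µL mecamylamine, allow about 10 minutes of flow, and repeat the recording. Put all eight mice through the same procedure with saline on another day.

To address possible off-target effects, try the unrelated blocker DHβE too. Base your conclusion on whether the infused blockers lower the response more than saline does.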